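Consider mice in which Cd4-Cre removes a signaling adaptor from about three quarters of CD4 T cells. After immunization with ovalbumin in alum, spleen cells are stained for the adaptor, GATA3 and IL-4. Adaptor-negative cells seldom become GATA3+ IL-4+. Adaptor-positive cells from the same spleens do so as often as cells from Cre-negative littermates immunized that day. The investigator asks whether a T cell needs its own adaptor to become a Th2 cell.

A hasty verdict of "inconclusive because deletion was incomplete" would throw away a valid result. Undeleted cells mislead when the deleted majority supplies so little inducing cytokine, such as IL-4, that both populations fail together. The warning sign is that undeleted cells respond worse than cells from separate, equally challenged controls. Mixed marrow chimeras are then needed to restore the response.

Here the adaptor-positive cells match the littermate controls. The spleen evidently provides enough signal for differentiation, and the ordinary internal comparison is sound.

Gate live single CD4 T cells and divide them by adaptor staining. Calculate the GATA3+ IL-4+ frequency in each population and apply a paired test, with the mouse as the unit of replication. Also report the ratio of GATA3-high to GATA3-low cells and IL-4 positivity within each gate, which distinguish impaired differentiation from impaired cytokine output. Plot the littermate values alongside.

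A consistent deficit in deleted cells beside normally responding neighbors supports a cell-intrinsic requirement, and no transplantation is needed to draw that conclusion.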